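Thousands of sequencing reads can be mistaken for thousands of independent witnesses. One way of reading messenger RNA tails can report that many begin with the base uridine, while other techniques see hardly any that do. The reason is unknown. What carries over to other fields is that observations made through one procedure share its slant, however well they agree.

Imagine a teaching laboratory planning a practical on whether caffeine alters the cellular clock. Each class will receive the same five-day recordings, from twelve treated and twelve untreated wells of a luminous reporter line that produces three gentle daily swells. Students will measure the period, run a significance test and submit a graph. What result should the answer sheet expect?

The wells are the witnesses here, and each student's way of timing a cycle is the shared procedure. With rhythms this weak, one student may find significant shortening and another significant lengthening, probably because the swells change shape from day to day. An answer sheet based on one method could mark sound work wrong.

The instructor should expect no particular direction until the traces have been analysed five separate ways over the same hours: by fitting a fading cosine wave, and by timing peaks, troughs, upward crossings of the mean and downward crossings. If all lean one way, that is the answer. If significant effects still oppose each other after correction for five tests, the sheet should read "unresolved".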